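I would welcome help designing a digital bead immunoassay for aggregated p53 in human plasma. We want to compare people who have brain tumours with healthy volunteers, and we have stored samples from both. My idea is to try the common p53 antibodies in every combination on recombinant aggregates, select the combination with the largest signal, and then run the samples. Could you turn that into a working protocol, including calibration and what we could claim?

I would change your selection rule, because the pair must be chosen for how well it tells patient plasma from control plasma. A recombinant screen can favour DO-1 on both sides, yet with that conformation-insensitive pair, volunteers can read almost as high as patients. The background might come from p53's ordinary dimers and tetramers, or from anti-mouse antibodies joining the reagents. Whatever its source, your screen would miss it.

Here is the protocol I suggest.

1. Put DO-1 on the capture beads and use biotinylated PAb240 as the detector. Its binding site becomes available when p53 unfolds. Patient signals are around a sixth of those with DO-1 alone, but glioblastoma patients stand much further apart from controls.
2. Give your recombinant aggregates the smaller job of verifying that the beads and detector are active.
3. Dilute 20 µL of each plasma with 80 µL diluent. Economising with 5 µL costs you separation.
4. Set the detector at 0.3 µg/mL and streptavidin-β-galactosidase at 150 pM. These give a broad range with good signal over background.
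5. Make a calibrator by activating 15 nm carboxylated silica particles with EDC and sulfo-NHS. To 1 mL of 200 nM particles, add 5 µL of each of the two PEG-spaced epitope peptides at 1 mM. Run a dilution series and express sample concentrations as particle equivalents.
6. Run patients and volunteers together and inspect the individual values. An occasional volunteer will still be high.

As for claims, strongly positive patient plasma does contain aggregate-sized material that binds both antibodies, but the assay cannot rule out unfolded monomers. The signal is elevated in glioblastoma whether TP53 is mutant or wild-type. It is also elevated in IDH-mutant gliomas and in lung or breast cancer that has spread to the brain, so avoid inferring genotype or tumour type.

Skip the ranking by brightness and build the assay around DO-1 capture with PAb240 detection.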